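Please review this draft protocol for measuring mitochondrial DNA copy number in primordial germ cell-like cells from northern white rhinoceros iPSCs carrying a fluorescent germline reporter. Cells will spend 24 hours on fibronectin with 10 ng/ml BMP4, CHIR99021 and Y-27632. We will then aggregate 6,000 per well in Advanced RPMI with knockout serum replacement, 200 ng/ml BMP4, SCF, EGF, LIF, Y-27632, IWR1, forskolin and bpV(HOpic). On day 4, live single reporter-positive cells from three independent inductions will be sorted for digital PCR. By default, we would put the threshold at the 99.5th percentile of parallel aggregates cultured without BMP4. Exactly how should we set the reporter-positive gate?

Let's start with what the 99.5th percentile buys us. It marks the edge of background if the control contains no reporter-expressing cells and has the same autofluorescence as the sample. Omitting BMP4 is a reasonable way to get that when cells first meet BMP4 in the aggregate. Ours have already had 24 hours of BMP4 together with WNT activation, and they keep the other factors afterwards. The priming dose is low, but aggregates can also make their own BMPs, so some control cells could enter the germline.

We don't know that they will, but it would take very few to matter. If just 1% turned the reporter on, our threshold would land inside the positive population. We would then collect only the brightest cells, which may be larger or more advanced, and both could affect mitochondrial DNA copies per cell. Three inductions would simply repeat that bias. Removing BMP4 from priming as well would leave us with a different cell population and potentially different autofluorescence.

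So we want a control that differentiates normally but cannot express the fluorophore, which the reporter-free parental line provides. Dead cells and doublets are already excluded. That leaves the tail of negatives: admitting 0.5% is trivial if 30% of cells are positive, but contributes about a fifth of the sort if only 2% are. We also need to allow for dim somatic expression, since several common germline markers are active in other lineages.

The default therefore risks cutting into real germ cell-like cells, and we should replace it. We run parental cells through the full induction each time, plot live singlets as reporter against an empty autofluorescence channel, and take their 99.9th percentile as the floor. Where the reporter line shows a separate bright population, we gate at the valley below it, never beneath that floor. We check once that gated cells express NANOS3, TFAP2C and SOX17, then fix the rule before any digital PCR. The no-BMP4 aggregates should play no part in setting it.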